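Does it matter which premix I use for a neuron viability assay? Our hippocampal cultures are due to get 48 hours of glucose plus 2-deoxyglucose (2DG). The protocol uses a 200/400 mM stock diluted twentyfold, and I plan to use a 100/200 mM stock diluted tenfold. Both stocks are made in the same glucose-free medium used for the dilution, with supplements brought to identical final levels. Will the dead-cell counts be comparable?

Yes. Dilution matters when it lowers the concentrations that the neurons actually receive. In sparse mouse hippocampal cultures, weaker final mixtures at 1:2 cause more death, even though they contain less 2DG.

Your final concentrations don't change. Dividing 200/400 by twenty and 100/200 by ten both give 10 mM glucose and 20 mM 2DG, and the rest of the medium is identical. The cells get the same treatment either way. Make your premix one tenth of the final volume, keep your usual controls, and compare the counts as normal.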